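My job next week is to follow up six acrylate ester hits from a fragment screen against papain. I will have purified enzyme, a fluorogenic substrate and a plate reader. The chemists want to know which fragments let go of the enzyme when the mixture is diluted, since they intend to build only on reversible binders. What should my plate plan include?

Ordinarily I would incubate until inhibition levels off, dilute, and trust any rebound, but that can badly understate lasting inhibition. Certain unsaturated esters shut down cathepsin L within half an hour and allow a good rebound at 1 hour, yet almost none at 12. Papain could behave similarly with my fragments, so I should check.

First I'll confirm that papain and the fragments survive overnight in buffer. Then I'll preincubate each pair for 1 hour and, as an initial choice, 12 hours, before diluting 100-fold into substrate. Each time point gets known reversible and irreversible inhibitors and its own vehicle tube. Recovery is the final steady rate divided by the rate from that tube, which keeps enzyme ageing from counting as inhibition.

A drop won't establish irreversibility, since a reversible aldehyde gives the same drop with cathepsin L. Any such fragment goes to prolonged dialysis and mass spectrometry, where I would require both continued inactivity and a persistent adduct. I'll pass the chemists only hits whose recovery is substantial and steady across both times.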